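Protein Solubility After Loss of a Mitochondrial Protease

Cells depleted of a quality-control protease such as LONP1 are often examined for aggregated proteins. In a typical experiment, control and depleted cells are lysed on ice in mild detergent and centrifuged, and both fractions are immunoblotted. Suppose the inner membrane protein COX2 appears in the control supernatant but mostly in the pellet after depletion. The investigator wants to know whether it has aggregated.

That pellet may contain easily dispersed material as well as resistant aggregates. Sonication can largely release a membrane protein while aggregated matrix proteins stay insoluble, reversing the conclusion. Therefore, split each lysate and sonicate one half in detergent before centrifugation, starting with eight 5-second pulses on ice. Spin both halves identically and compare pellet/(pellet + supernatant). An excess over control cells that survives supports aggregation. If it disappears while a known aggregate remains, report detergent-insoluble but sonication-sensitive material. Without this comparison, claim only reduced extractability.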